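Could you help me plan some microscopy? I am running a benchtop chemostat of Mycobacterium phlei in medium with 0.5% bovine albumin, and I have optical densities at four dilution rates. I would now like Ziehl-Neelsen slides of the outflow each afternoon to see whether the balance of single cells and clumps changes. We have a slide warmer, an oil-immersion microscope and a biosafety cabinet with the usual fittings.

Build your schedule around the cabinet's germicidal lamp. Heated albumin holds cells poorly, so you would otherwise score only what escaped washing away. UV-C sets that same protein into a retaining film.

Each afternoon, air-dry thin smears and warm them for 2 hours at 65°C. Lay them face up without covers in the closed cabinet, and irradiate for 4 to 16 hours. Stain the following morning.

Your lamp's output is unknown, so initially count bacilli after several exposures, alongside covered controls. Keep the shortest that retains plenty, since UV can weaken the stain.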